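To map where a protein sits on yeast DNA, people fuse it to a nuclease and divide the cuts by those from free nuclease. I read that a mutation can make the free enzyme more plentiful, so binding seems to vanish while the protein stays put. Unbound gene ends make a safer reference.

Western blots of the kinase GSK3β can err the other way. Its inhibitor CHIR99021 can deplete the protein, nobody knows why, so the phosphorylated-to-total ratio climbs without any extra phosphorylated protein. Both times, the thing being tested also reaches the denominator.

Now to my own bench.

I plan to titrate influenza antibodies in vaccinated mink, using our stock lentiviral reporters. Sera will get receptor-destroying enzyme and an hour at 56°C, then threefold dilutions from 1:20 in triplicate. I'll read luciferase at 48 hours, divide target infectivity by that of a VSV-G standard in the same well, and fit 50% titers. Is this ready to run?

My standard sits in the sample under test, and anything that sample does to it will be credited, inverted, to the target. Serum corresponds to the mutation or drug, and VSV-G to the free nuclease or total kinase. A loss would inflate my ratio, as on the blot: with half the standard gone, 20% infectivity reads as 40%, and I'd underrate the vaccine.

Ferret sera can neutralize VSV-G nonspecifically despite both my treatments, by an unknown route, whereas mouse sera spare it. Mink are close relatives of ferrets, which gives me only a suspicion, but each species needs its own validation.

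So I need a pilot first. I'll test VSV-G and RdPro, the RD114-derived envelope preferred for ferrets, against several pre-immune and immune mink sera from 1:20 onward. Each gets scored separately against its no-serum wells, after background subtraction. I'll adopt one that stays near 100%, within no-serum scatter and without a dose trend. If both fall, I'll investigate cytotoxicity or general inhibition before titrating anything.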